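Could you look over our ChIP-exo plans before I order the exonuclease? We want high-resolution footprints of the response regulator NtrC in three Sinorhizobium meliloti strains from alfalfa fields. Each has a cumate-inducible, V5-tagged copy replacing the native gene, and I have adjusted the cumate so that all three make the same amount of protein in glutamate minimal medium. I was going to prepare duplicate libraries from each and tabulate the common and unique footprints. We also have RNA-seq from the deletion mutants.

Budget for two induction levels per strain and a phosphorylation measurement. Identically grown strains with working kinases can differ about fivefold in the fraction of regulator phosphorylated. That can conceal footprints in either the less or the more phosphorylated strain, and neither matched protein nor finer resolution corrects it.

1. Find a low cumate dose that restores regulation, and set the high dose about four times greater. Verify by Western blot that protein increases.
2. Run Phos-tag gels on all six conditions. Keep extracts cold and unboiled to preserve phospho-aspartate, and include a heated control. Divide shifted signal by shifted plus unshifted signal.
3. Multiply this fraction by abundance to anticipate which strain needs more induction. Treat the product only as a rough guide.
4. Prepare replicated libraries from all six conditions in parallel, with untagged and uninduced controls. This matters most, because the dose that reveals sites in a weakly phosphorylated strain may add background in another.
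5. Use common cutoffs, such as enrichment above four and an irreproducible discovery rate below 0.05. A footprint is shared if each strain passes at either dose. Also tabulate each dose separately.
6. Plot enrichment between strains at each site, with separate promoter and non-promoter panels, and revisit absences at a relaxed cutoff. Weak signals over identical DNA that grow with induction suggest a global activity difference. Opposite shifts in the two panels can also reflect phosphorylation, so footprint totals cannot rank activity. If signal remains poor, consider another dose.
7. Weigh phosphorylation even for footprints missing at both doses, then inspect remaining candidates for gene loss or promoter changes.
8. Consult your RNA-seq, since perhaps only a minority of sites directly regulate transcription.

Evidence for two doses is narrow and correlational, and other labs' findings are mixed. Check your own system by mapping footprints in a kinase-deficient derivative of the most phosphorylated strain and seeing which appear or vanish.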